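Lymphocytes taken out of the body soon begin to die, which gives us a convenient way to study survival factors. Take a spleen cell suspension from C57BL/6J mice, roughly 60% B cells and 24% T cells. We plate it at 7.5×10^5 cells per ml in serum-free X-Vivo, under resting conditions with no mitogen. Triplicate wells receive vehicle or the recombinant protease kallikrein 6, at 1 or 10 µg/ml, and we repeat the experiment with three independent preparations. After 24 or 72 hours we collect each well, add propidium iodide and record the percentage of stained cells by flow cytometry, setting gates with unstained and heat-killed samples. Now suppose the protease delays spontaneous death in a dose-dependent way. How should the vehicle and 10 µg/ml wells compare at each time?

Propidium iodide is excluded by an intact plasma membrane, but enters dead cells and fluoresces on binding their nucleic acids. The percentage we record is thus the share of collected cells whose membranes have failed. Deprived of their normal survival signals, resting lymphocytes steadily undergo apoptosis and enter this stained population.

Because we are measuring a proportion, we might wonder whether new cells could dilute the dead ones and imitate protection. To bring a dead fraction of, say, 40% down to 20% by division alone, the live population would have to grow roughly 2.7-fold. Yet these are overwhelmingly resting cells, with no mitogen or serum, and even strongly stimulated lymphocytes need more than a day to complete their first division. Dilution cannot explain a difference at 24 hours. By 72 hours it would require the protease to be a substantial mitogen in its own right, which we have no reason to expect. We can reasonably read the percentages as a measure of death.

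We therefore expect a lower percentage of stained cells with 10 µg/ml kallikrein 6 than with vehicle at both 24 and 72 hours, with 1 µg/ml falling between them. Both conditions should show more death at 72 hours than at 24, since the protease only delays it. The size of the gap will depend on how long protection lasts, but the treated wells should retain the larger live fraction.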